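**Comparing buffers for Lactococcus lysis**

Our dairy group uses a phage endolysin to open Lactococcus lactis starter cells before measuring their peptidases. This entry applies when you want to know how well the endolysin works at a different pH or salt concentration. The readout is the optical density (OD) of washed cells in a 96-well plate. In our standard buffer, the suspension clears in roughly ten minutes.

Record every buffer for at least three hours, and report lag and maximal rate separately.

1. Start near OD 0.6 with one enzyme concentration throughout, because dose changes the lag.
2. Include enzyme-free cells in each buffer, because they also clear gradually.
3. Read every minute, shake briefly every five, and continue past three hours if curves are unfinished. This step matters most, since an unfavorable buffer can postpone rapid lysis until long after a short run would have scored it as absent.
4. Correct for control decay, but inspect the raw traces too, as correction can distort final OD.
5. Fit completed curves to OD(t) = A2 + (A1 − A2)/[1 + exp((t − t0)/τ)]. A1 and A2 are the initial and final levels, t0 is the midpoint, and τ is the width.
6. Calculate lag as t0 − 2τ and maximal rate as (A1 − A2)/(4τ), because late lysis can still be fast. When decline is immediate, measure the steepest slope and leave lag unresolved.
7. Shorten future runs only after seeing the slowest condition finish, since the three-hour guideline has a narrow basis in another enzyme.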